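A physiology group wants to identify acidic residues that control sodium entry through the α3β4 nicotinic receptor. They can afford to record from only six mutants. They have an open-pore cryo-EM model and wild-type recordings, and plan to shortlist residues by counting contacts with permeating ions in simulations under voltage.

**Why could restraining the deposited model mislead the shortlist?** Its extracellular fenestrations may be constricted, suppressing inward flow severalfold, creating false rectification and hiding residues along the real route.

**What should precede contact counting?** Simulate for around a microsecond without voltage or backbone restraints. After fenestration sizes stabilize, select at least two still-open snapshots, and restrain each backbone to its snapshot under voltage.

**How can they check this lightly tested approach?** They should compare inward and outward conductances with wild-type recordings before ordering mutants, which then test the predicted route.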